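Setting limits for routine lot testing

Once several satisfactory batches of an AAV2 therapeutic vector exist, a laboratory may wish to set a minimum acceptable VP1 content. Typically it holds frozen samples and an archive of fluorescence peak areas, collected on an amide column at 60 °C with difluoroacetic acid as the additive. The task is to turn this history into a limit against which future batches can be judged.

Base the limit on fresh separations near 25 °C. Hot HILIC columns blur VP1 into VP2, so even reproducible, three-peak traces may show only about half the VP1:VP2 ratio seen cool. A limit drawn from the archive would inherit that bias.

Since experience with cooling is narrow, first verify resolution and recovery on one sample at 25, 45 and 60 °C. Then reanalyze the frozen samples, divide areas by tryptophan counts, and normalize to 60 subunits. Derive the limit from these VP1 estimates, and test future batches at the same temperature.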